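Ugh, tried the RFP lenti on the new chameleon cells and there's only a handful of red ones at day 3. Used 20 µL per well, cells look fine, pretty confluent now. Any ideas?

My best bet is too little active virus for these cells, with slow expression making it look worse. Twenty microlitres of unconcentrated supernatant is very little in most well sizes, and reptile cells can need far more than a titre on 293Ts suggests. At around 28 to 30 °C, day 3 is also early for RFP. Split them now so they keep growing, and look again on days 6 or 7, ideally by flow against untransduced cells.

Meanwhile, set up a 24-well plate to separate the likely causes:

- For dose, try 5, 20, 80 and 200 µL in 500 µL total, on cells at 30 to 50% confluence. If the red fraction climbs with volume, use more virus or concentrate it.
- To check the stock, put a few dilutions of a fresh aliquot on 293Ts at 37 °C. If those are also poor at 72 hours, replace the prep. Confirm that it's VSV-G coated too.
- To improve contact, include 4 to 8 µg/mL polybrene, with a polybrene-only well for toxicity. Spinning at 800 g for 60 minutes at their growth temperature often helps. Change the medium the next morning.
- Infecting in cool conditions can lower efficiency, probably because the vector's enzymes work best at mammalian temperatures. Before concentrating virus, try duplicate plates at 32 and 37 °C for the first 12 to 20 hours, then return them to their usual temperature. Chameleon cells may not tolerate 37 °C, so include untreated wells and check that they keep dividing.

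The brightness of your few positives is a useful clue. Rare but bright cells point to delivery, whereas lots of barely red cells point to a weak promoter, in which case I'd compare CMV, EF1α and CAG. Check the untransduced cells in the red channel as well, since chameleon pigment cells can autofluoresce.

If you're still stuck at a few percent, sort them or use the vector's drug marker, if it has one, after a kill curve. Keep the current wells going for that, and freeze some untouched early passage cells before you spend more on optimising.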